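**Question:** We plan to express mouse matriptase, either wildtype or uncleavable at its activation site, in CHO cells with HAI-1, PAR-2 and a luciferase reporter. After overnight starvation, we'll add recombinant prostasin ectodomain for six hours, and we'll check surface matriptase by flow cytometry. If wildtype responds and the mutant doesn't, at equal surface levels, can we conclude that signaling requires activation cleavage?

**Best answer:** Your stimulus is a free piece of a protein that normally sits on a surface. Surfaces concentrate and orient partners, so a detached part can understate what the intact arrangement does. Malaria immunologists meet something similar: antibodies drive engulfment of live parasites at doses that do almost nothing for beads bearing the purified coat protein, possibly because the native coat presents it better.

Your ectodomain could be as poor a substitute as those beads, leaving a competent mutant silent. In HEK293 cells, that is what happens. Soluble prostasin stimulates wildtype matriptase but not zymogen-locked R614Q, although the two signal about equally with coexpressed, anchored prostasin. The shared membrane is the likely explanation, but it isn't proven. Neither a responding wildtype nor matched surface levels would expose the error.

For mouse protein in CHO cells this is a suspicion, but enough of one to block your conclusion. Retest by cotransfecting full-length prostasin with its anchoring signal intact, starting at 100 ng per well of a 24-well plate and holding HAI-1 constant. Include inactive prostasin, catalytically dead matriptase and each protease alone, all of which should stay near background. If your mutant then signals with active anchored prostasin, cleavage isn't required.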